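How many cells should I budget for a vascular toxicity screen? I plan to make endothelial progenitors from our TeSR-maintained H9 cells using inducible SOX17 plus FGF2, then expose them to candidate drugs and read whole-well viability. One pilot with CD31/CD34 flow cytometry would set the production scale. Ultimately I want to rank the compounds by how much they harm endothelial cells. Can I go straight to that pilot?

A rushed pilot would build avoidable impurity into your screen, and unconverted cells would contribute to the viability signal you call endothelial. H9 cells coming from TeSR convert less efficiently than those maintained in E8, which reach about 90% CD31+CD34+ with SOX17 and FGF2. You could suspect E8's lack of albumin, but that's a hunch, and you get the benefit just by using E8. Give the cells several passages in it; my first try would be three. Then run the pilot, and size the screen from that double-positive yield.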